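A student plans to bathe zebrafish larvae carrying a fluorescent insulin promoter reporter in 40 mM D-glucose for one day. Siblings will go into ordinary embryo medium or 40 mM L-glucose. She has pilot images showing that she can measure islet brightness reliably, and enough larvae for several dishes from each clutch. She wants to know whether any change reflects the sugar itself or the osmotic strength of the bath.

Add a 40 mM sorbitol group from the first clutch onward, then consider these questions.

**1. Why are her original groups insufficient?**

L-glucose tests whether the sugar must be metabolized, but it retains glucose's reactivity and might move the reporter itself. Equal responses to the two forms could therefore be osmotic or chemical. Sorbitol, being nonreducing, helps separate those possibilities.

**2. What should she calculate?**

She should estimate three differences in mean brightness, with confidence intervals that account for dish and clutch. Sorbitol minus medium estimates the osmotic contribution, L-glucose minus sorbitol the shared nonosmotic contribution, and D-glucose minus L-glucose the D-specific contribution. This assumes additive effects and comparable osmotic loads.

**3. Suppose both glucoses change the signal equally. What follows?**

If sorbitol matches them, osmolarity is likely. If sorbitol stays near baseline and each glucose differs directly from it, the evidence favors glucose acting without being metabolized, by an unidentified mechanism. An ambiguous sorbitol result calls for an unrelated osmolyte. Other species cannot tell her which outcome to expect.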